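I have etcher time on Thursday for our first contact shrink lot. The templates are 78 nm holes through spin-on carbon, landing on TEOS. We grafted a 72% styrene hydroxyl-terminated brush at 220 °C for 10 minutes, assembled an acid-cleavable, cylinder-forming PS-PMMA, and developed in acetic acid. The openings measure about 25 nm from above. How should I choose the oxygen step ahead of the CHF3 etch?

Time the oxygen step from a TEM cross section of a developed hole, and be ready to remove tens of nanometers. Your brush can turn the carbon PS-wetting yet leave TEOS attracting PMMA. A separate PMMA layer then lines the bottom, and the PS tethered to it plugs the space under the cylinder. That plug survives acetic acid and is hidden from above, so brush thickness is a poor guide.

While waiting for TEM, anneal lamellar PS-b-PMMA films, 1.25 periods thick, on carbon and TEOS coupons with and without brush. Islands signal PS preference and holes signal PMMA preference. Read them against bare oxide, which prefers PMMA, because a hot anneal can leave the top surface almost neutral. PS-wetting carbon with PMMA-wetting TEOS predicts the plug.

On Thursday, use directional oxygen plasma for the residue thickness divided by your tool's in-hole rate, with overetch added and mask survival checked. Follow with CHF3, strip one wafer, and verify the oxide openings and their diameter before committing the rest.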